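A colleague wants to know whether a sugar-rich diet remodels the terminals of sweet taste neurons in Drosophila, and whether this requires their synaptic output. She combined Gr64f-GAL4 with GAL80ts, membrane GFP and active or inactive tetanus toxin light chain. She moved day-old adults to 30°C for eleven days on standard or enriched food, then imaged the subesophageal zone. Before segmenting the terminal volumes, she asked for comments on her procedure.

Repeat the induction with older flies and much less toxin. Raise them at 17°C, leave the adults there for about eight days, and only then move them to 27.5°C for about four days. Feed the test diets during that warm interval and dissect near day 12.

The reason is that this toxin can injure the adult axons that express it. Her schedule combines three things that raise the risk: young animals, full induction and long exposure. Injured terminals could occupy less space or fail to expand, looking just like terminals that need output to remodel. Inactive toxin produces neither injury nor silencing, so that comparison leaves the question open. The cool waiting period matters even though development is over, because age lowers susceptibility.

The suggested numbers are borrowed from a single class of olfactory neurons, where they lessen damage without being known to abolish it. For taste neurons, she should establish her own conditions as follows.

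1. Try several ages, temperatures and induction lengths near that schedule, always treating inactive-toxin flies identically.
2. Have someone score coded GFP stacks, including the existing ones, for beaded, fragmented or missing axons before segmentation. If these appear, wait longer, lower the temperature or shorten induction.
3. Verify silencing, for example by imaging sugar responses in downstream neurons. Take the mildest treatment that stops transmission. A longer feeding period under induction needs to be validated afresh.
4. Express each volume relative to the median for standard-food flies of its own genotype to assess diet. Use unscaled volumes to assess silencing itself, because scaling hides any baseline shift.

Her report should note that the toxin may also stop neuropeptide release, and that aged flies cannot reveal remodeling that happens only just after eclosion.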